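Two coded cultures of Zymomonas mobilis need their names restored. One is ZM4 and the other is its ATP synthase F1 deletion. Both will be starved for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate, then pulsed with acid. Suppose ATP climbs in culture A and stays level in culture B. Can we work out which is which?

There are exactly two candidates, and each has a known response under these starvation conditions. The answer follows from how the traces arise.

1. A whole-cell ATP change is production by the synthase, plus production by other routes, minus consumption.
2. In starved ZM4 given acid, that sum is positive. In the F1 deletion, there is no rise.
3. The difference between strains equals synthase output only if the remaining terms match. That is questionable, because the F1 deletion also gives only a weak fold rise after glucose, which yields ATP through glycolysis. An FO deletion, meanwhile, responds to both glucose and acid. Anyone asking how much ATP the synthase makes should therefore pulse each starved strain with glucose in parallel and, by default, subtract neither mutant.
4. Naming the cultures requires only step 2. Neither trace serves as background, and no ATP is being credited to an enzyme, so the match holds whatever flattens the mutant's trace.

Read the acid traces directly. Label A as ZM4 and B as the F1 deletion.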